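A synapse that doesn't glow green can still be silenced. When microscopists deliver a release-blocking enzyme with a fluorescent tag, the enzyme works at levels too low for the tag to show. Some blocked synapses are therefore counted as controls, and differences shrink. Whenever membership requires a conspicuous badge, members without it land in the wrong group.

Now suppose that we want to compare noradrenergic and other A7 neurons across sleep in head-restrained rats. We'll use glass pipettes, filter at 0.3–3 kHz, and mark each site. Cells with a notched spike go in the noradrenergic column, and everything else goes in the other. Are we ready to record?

Notice that we are reading a missing sign as a negative identification, which pushes every exception in the same direction. Our notch is their green glow. Many putative noradrenergic cells, perhaps most, don't have one, so we would undercount them and credit their sleep pattern to their neighbours.

So change the rule before you start. Overall duration won't rescue you, since the classes overlap. What happens to work better is how long the trough lags relative to the first phase. From spike onset, measure D2 to the zero crossing after the main peak, and D3 to the trough. Treat D3/D2 above about 1.7 as a candidate, check that tentative boundary against your own histogram, and require a site among tyrosine hydroxylase-positive neurons.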